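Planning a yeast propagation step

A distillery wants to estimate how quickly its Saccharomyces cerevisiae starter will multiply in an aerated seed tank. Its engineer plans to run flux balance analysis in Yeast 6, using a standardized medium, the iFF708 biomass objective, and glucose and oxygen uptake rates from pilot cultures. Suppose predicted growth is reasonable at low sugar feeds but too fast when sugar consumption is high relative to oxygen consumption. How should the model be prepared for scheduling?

Most people would first raise the ATP maintenance requirement, since a larger energy cost lowers predicted growth. That adjustment leaves the source of the excess in the network. Under this medium and objective, Yeast 6 overpredicts aerobic growth at high glucose-to-oxygen ratios because the optimizer uses a high-flux loop through a mitochondrial aspartate transport reaction. Yeast 7 and iAZ900 behave similarly.

Interrupt the loop directly. In COBRApy, the command for Yeast 6 is:

`model.reactions.get_by_id("r_1117").bounds = (0, 0)`

Close only this reaction, and leave the aspartate-glutamate exchanger available. Retain both measured uptake constraints, because a model limited only by glucose predicts a linear rise in growth that real cultures do not follow. With the two constraints and the block together, predictions correlate well with measured growth, although individual rates need not match exactly.

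The engineer should apply the block at all feed rates, low as well as high, and recalculate the growth estimates before considering any maintenance adjustment.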